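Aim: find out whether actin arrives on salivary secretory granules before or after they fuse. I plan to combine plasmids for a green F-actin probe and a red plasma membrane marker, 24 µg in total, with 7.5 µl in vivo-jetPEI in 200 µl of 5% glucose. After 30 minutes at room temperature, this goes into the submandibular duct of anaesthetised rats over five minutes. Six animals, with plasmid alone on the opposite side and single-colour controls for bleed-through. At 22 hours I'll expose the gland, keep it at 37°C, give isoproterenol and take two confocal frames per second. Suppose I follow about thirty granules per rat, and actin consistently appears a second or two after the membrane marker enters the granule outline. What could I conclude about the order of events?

The red marker provides the timing of fusion. It sits in the plasma membrane and can diffuse into a granule's membrane once the two are continuous, so its entry marks a moment at or slightly after fusion. A coat assembled beforehand would appear as a green ring ahead of the red one.

At two frames per second, a lag of one to two seconds spans two to four frames, enough to resolve a consistent order. Any delay in the red marker's entry would make fusion look later and so shorten the apparent lag. A soluble F-actin probe should already have labelled any pre-existing coat, and the single-colour controls cover bleed-through. About 180 events give a good description, with the six rats as the independent replicates.

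Could the polyethylenimine have triggered secretion at delivery? Granule stores take roughly 24–36 hours to refill, so a large discharge might leave cells partly depleted at 22 hours. That would show up as few granules and a poor response to isoproterenol. Here, about thirty granules per rat are seen fusing, so there are enough to study. Each is also timed against its own fusion, and a smaller store would reduce the number of events without reversing the steps within them. There is no reason to change the imaging time.

The conclusion is that, during isoproterenol-stimulated secretion in these cells, granules fuse with the apical membrane first and acquire a detectable F-actin coat about one to two seconds later. This timing fits a role for the coat after fusion, such as stabilising the granule and helping it collapse into the apical membrane.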